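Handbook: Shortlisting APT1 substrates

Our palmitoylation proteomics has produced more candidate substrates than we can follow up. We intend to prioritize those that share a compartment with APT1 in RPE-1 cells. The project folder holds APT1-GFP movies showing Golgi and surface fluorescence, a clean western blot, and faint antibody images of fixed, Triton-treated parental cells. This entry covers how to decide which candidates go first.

Such images probably arise because GFP relocates APT1 while the native protein's epitope stays hidden. Ranking from them could discard mitochondrial substrates.

1. To expose the epitope, swap Triton for 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9.0. Allow 30 minutes, then 5 minutes at 95°C.
2. Cool and wash repeatedly before blocking and staining, because SDS denatures antibodies.
3. Require signal loss in depleted cells, because not every lab gets the same result.
4. Rank candidates against that verified pattern, which is likely to be mainly mitochondrial.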